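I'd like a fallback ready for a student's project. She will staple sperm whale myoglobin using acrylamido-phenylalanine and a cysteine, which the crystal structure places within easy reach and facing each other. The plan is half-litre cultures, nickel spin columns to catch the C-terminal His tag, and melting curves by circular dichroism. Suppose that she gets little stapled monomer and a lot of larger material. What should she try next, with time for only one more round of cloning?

Most people would blame the distance between the residues, but the structure gives you no reason to start there. Notice instead that the sample goes through a whole preparation with its reactive partners already installed. Until such partners have found each other, they remain available to other molecules, and a poor yield of the closed form may come from the preparation itself.

For myoglobin with this electrophile, the combination of His tag and nickel column is a known suspect. It can give dimers and oligomers from designs that are mostly monomeric when purified untagged. How it does so is unresolved, including whether tag, resin or buffer is responsible. If she spends her last cloning round moving the staple, she may give up a good site and take the problem with her.

Have her keep the site and put a TAA stop ahead of the tag. Better still, make that her first construct. She should bind the protein to SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, elute with a gradient to 500 mM NaCl, and pool the full-length fractions. After concentration and a night near pH 8.5, she can reassess the site on a gel beside the parent. Some dimer may persist, and she should remove it on Superdex 75 before recording melting curves.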